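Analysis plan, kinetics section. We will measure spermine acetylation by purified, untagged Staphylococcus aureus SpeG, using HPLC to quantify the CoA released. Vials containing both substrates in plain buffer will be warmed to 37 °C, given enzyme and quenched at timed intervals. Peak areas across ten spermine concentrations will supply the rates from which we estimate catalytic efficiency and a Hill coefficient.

We will revise this setup. In colorimetric assays, combining polyamine pre-incubation, detergent, cooler reactions, far less enzyme and more acetyl-CoA raises this enzyme's apparent efficiency over a thousandfold and makes spermine curves hyperbolic. Which change matters is unknown. We will therefore store enzyme with 4 mM spermine, assay about 1 nM monomer in 0.01% Triton X-100 at 22 °C, and start with acetyl-CoA at 1 mM final. Before crediting pre-incubation, we will compare spermine-free enzyme in otherwise identical HPLC runs. Every constant will be reported with its conditions and order of addition.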